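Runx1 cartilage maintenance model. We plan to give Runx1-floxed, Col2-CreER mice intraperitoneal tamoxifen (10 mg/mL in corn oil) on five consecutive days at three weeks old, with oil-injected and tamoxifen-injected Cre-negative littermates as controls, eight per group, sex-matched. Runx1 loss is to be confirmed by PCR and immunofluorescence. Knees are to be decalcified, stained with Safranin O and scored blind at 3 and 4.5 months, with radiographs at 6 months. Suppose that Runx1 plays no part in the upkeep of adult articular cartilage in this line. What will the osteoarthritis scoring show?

I'll start with tamoxifen, because it does more than activate CreER. It acts on oestrogen receptors, and at three weeks it can slow longitudinal growth and increase trabecular bone. To mislead me, though, it would have to damage knees selectively in the Cre-positive mice. The tamoxifen-injected Cre-negative littermates get the same exposure, and the oil group reveals any drug effect. Corn oil may irritate the peritoneum, but everyone receives it, and it is unlikely to erode a knee.

Next I consider the deletion itself. Col2-CreER at this age also reaches growth plate chondrocytes and some of their bone-forming descendants, so a developmental role for Runx1, or toxicity from activated Cre, could escape those controls. That would need to distort the joint enough to wear cartilage within a few months. By three weeks the joint is formed and the secondary ossification centres are established, while Runx2 and Runx3 carry most of chondrocyte maturation. A brief Cre pulse causing that much deformity seems unlikely, and the sections and radiographs should reveal it.

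Finally, decalcification can leach proteoglycan and weaken Safranin O staining. With shared processing, that affects all groups alike, and it does not create clefts or erosion.

I therefore expect low, overlapping osteoarthritis scores in all groups at 3 and 4.5 months, roughly 0 to 1 on the 0 to 6 OARSI scale, with intact surfaces and occasional minor staining loss. The deleted mice should resemble their tamoxifen-treated Cre-negative littermates despite confirmed Runx1 loss, with no excess radiographic osteoarthritis at six months.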